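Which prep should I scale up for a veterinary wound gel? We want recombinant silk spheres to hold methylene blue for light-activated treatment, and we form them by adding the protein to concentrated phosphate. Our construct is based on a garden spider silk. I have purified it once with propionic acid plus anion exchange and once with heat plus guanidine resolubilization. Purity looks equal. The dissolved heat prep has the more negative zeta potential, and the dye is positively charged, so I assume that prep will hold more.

You can't choose until you have measured spheres. Assembly can change which residues face outward, and the less negative solution can produce the more negative particles. With doxorubicin, another cation, acid-extracted silk kept out of guanidine can load upward of half again as much, on spheres roughly twice as negative. That knowledge is preliminary and may not transfer to your silk or dye, particularly as hydrophobic binding probably matters too. Here is how to find out.

1. Record infrared or circular dichroism spectra of both solutions. Match the concentrations, at around 1 mg/ml for circular dichroism, since dilution adds disorder. Extra beta-sheet in the acid prep may interfere with packing, although nonprotein carryover is another candidate. Do this before assembly, which can mask the difference.

2. Salt out equally concentrated preps side by side, using one part silk to ten parts 2 M potassium phosphate at pH 8, and wash the spheres.

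3. Take their zeta potential in 10 mM NaCl and image them by electron microscopy. The more negative, porous batch is your provisional favorite, whatever the solutions read.

4. Base the decision on binding. Incubate 1 mg of spheres overnight in 1 ml of 25 µg/ml methylene blue in water, protected from light. Subtract the supernatant concentration from the initial concentration, multiply by the volume, and divide by sphere mass. Include a sphere-free blank, since this dye sticks to labware, and run net-neutral rhodamine B in separate tubes. An advantage seen only with methylene blue suggests electrostatics rather than surface area alone.

5. If the acid prep holds more, scale it up without further treatment. Using less concentrated silk will reduce particle size, but shouldn't be expected to equalize charge. Should the gel require fine, smooth particles, precipitate with 20% ammonium sulfate, redissolve in 6 M guanidine thiocyanate, and dialyze against 10 mM Tris at pH 7.5. Then repeat steps 3 and 4, because the effect on charge and loading is unestablished.

Finally, measure dye release in the gel itself.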